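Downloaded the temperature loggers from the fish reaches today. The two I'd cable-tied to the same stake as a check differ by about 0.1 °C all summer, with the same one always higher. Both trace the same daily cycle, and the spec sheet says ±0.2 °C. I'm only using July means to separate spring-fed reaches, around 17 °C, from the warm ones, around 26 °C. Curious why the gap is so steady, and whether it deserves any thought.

Your loggers are fine, and the gap needs no correction. Two units rated at ±0.2 °C could differ by as much as 0.4 °C and both be within specification, so 0.1 °C is good agreement.

The gap is steady because each logger has a small, nearly fixed calibration offset, left by slight differences in its sensor and electronics. That shifts every reading by about the same amount, so both trace the same daily cycle with one always a little higher. Averaging removes random noise but leaves the offset, which is why you'll see it in the monthly means too. The steadiness is reassuring, since drift would usually change the gap over the summer, and sun on one housing would widen it during the day.

Your spring-fed and warm reaches are about 9 °C apart, roughly 90 times the discrepancy, so it can't change how you classify them. Calculate the July means as planned, and for that stake use either logger or the average of the two, counted as one site. The check also earns a line in your methods, saying that paired loggers agreed to about 0.1 °C throughout deployment.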